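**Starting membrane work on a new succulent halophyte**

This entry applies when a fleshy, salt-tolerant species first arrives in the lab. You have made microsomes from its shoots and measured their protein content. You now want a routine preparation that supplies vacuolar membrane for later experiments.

1. Run a continuous 20–45% (w/w) sucrose gradient first (100,000 × g, 14 hours, 4°C). The customary 22% cushion can let most tonoplast through, as expected for Salicornia bigelovii shoots, where the estimated peak is 26–31%.
2. Take twelve fractions and determine their sucrose content by refractometry, because your species may differ.
3. Blot each for V-ATPase and contaminant markers, since position alone cannot identify a membrane.
4. Build future steps slightly lighter and slightly denser than the V-ATPase peak. Recover their interface, where the tonoplast will accumulate.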